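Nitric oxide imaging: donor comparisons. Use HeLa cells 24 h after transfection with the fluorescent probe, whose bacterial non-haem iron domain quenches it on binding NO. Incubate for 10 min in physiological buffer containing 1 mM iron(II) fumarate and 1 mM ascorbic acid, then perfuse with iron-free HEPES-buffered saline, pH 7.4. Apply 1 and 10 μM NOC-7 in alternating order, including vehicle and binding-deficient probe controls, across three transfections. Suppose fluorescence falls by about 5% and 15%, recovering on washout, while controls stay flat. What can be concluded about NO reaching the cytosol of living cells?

The loading step deserves examination because iron(II), ascorbate and oxygen can generate peroxide and hydroxyl radicals. At 1 mM each, some oxidative stress is plausible. However, the exposure lasts only ten minutes, and the reagents are washed away before recording. To overturn the interpretation, injury would have to either produce the dimming itself or leave the recorded cells without an intact membrane.

Neither fits the observations. A permeabilized cell loses a soluble cytosolic probe, while rounding, blebbing or progressive acidification causes drift that would not follow donor concentration and reverse on washout. Vehicle and binding-deficient controls undergo the same loading, yet stay flat. Alternating the order also prevents gradual deterioration from masquerading as a dose effect. Milder stress could alter NO consumption and thus the exact amplitudes, but it would not create this pattern.

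A second possibility is that the donor solution dims the fluorophore through a pH shift or a decomposition product. Micromolar donor is roughly a thousandfold below the usual buffer concentration, and the vehicle accounts for the stock solvent. More directly, the binding-deficient probe carries the same fluorophore and does not respond, which ties the signal to the NO-binding site.

The results therefore support the conclusion that NO released from NOC-7 reaches the cytosol of living HeLa cells and is detected reversibly, with more arriving at 10 μM donor than at 1 μM. A threefold larger signal for tenfold more donor is consistent with a saturable probe. The 5% and 15% falls reflect probe occupancy, so converting them to absolute or relative NO concentrations would require calibration.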